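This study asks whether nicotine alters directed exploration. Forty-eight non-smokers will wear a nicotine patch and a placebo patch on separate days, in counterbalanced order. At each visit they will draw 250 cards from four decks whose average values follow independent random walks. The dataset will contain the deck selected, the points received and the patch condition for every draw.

**Primary model.** Choices will follow P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], evaluated before each draw. Here μ is the Kalman-filtered reward, and U counts distinct other decks sampled since deck i was last drawn (3 if untried). The choice trace H will start each visit at zero and update for all decks as H_i ← H_i + α(1[i chosen] − H_i).

We will estimate hierarchical nicotine shifts on β, φ, ρ and probit α. The group shift in φ is the endpoint.

**Rationale.** A previous-choice bonus leaves longer-lasting repetition to masquerade as uncertainty avoidance. Should nicotine weaken or shorten that repetition, reduced exploration could go undetected.

**Validation.** Simulated shifts confined to ρ or α must not be recovered in φ. Within each condition, we will cross-validate the four pairings of trace or previous-choice bonus with count or Kalman uncertainty. Because support for the count is provisional, and the trace's influence on treatment estimates is not well established, we will report the endpoint from all four, each in its own units.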